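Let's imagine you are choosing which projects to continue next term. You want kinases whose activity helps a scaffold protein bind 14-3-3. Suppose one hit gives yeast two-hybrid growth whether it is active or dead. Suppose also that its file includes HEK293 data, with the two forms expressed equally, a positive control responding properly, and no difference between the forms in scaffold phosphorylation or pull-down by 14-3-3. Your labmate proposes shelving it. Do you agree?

You should. When would I object? I would object if the yeast colonies were your only grounds. Remember that PAK5 can do without normal activity in the yeast assay, yet needs it, when overexpressed in human cells, to drive up estrogen receptor α phosphorylation and pull-down by 14-3-3β. That is why we hold such hits open until we have compared both forms in mammalian cells.

But look at this file. That comparison is already there, with equal expression and a working control, and neither readout detects an effect of activity. Shelve the kinase and spend next term on another.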